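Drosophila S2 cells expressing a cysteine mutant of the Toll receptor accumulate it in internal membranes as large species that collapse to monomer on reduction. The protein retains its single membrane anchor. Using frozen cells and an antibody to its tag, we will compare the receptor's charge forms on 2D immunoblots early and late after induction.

All lysis and rinse buffers will be detergent-free. A conventional Triton X-100 wash could drive the receptor into bigger aggregates that focusing buffer cannot dissolve, leaving the blots unrepresentative. Drained membranes will therefore go directly into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. This precaution is extrapolated from sparse yeast evidence, so at each time point we will blot matched shares of clarified extract and residue boiled in SDS with DTT. A rinse will be permitted only if the extracted fraction matches that of unwashed membranes.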